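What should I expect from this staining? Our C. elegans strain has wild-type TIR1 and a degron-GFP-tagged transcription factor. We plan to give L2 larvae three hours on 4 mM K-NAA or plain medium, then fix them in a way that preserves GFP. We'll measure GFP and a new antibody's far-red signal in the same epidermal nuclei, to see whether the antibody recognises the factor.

You're using a lone inducer and trusting a fluorescent readout, which can mislead when the readout is taken to vouch for an outcome elsewhere. For unexplained reasons, IAA and K-NAA can both remove GFP while only one arrests larvae. That's why a claim of no developmental requirement needs each tested at 4 mM with matched controls.

Your strain might well develop differently on the two. However, you're comparing two measurements of one protein in the same nuclei, and what those worms would have grown into can't change that comparison.

Expect a specific antibody's signal to fall wherever GFP falls. Undiminished staining in nuclei that have lost GFP suggests binding to something else. Go ahead with K-NAA alone, staining treated and untreated larvae together and imaging them at identical settings.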